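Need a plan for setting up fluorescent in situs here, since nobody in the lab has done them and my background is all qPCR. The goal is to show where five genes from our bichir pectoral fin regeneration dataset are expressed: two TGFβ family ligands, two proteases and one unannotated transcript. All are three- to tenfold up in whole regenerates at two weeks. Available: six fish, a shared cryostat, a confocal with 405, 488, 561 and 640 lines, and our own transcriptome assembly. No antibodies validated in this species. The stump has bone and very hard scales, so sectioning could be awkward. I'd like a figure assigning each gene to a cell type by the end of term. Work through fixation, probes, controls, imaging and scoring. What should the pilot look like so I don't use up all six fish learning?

I'd use HCR RNA-FISH, piloting on one fish and keeping its amputated fin for sectioning practice.

1. Order about 20 probe pairs per gene, checked against your assembly for paralogs, plus epidermal, mesenchymal, macrophage and red cell (adult globin) markers.
2. Fix the two-week regenerate overnight in 4% PFA at 4°C. Decalcify half in RNase-free 0.5 M EDTA for about a week, leaving half untreated to compare signal.
3. Cryoprotect in 30% sucrose and cut at 14 µm, using adhesive film if scales tear sections.
4. Test keratin and your most abundant candidate alongside no-probe controls.
5. Image sequentially with DAPI, reserving 640 for weak targets because bone and blood autofluoresce at 488.
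6. Once that works, score marker overlap per cell in three more fish against their amputated fins, leaving two spare. Nucleated red cells may accumulate and express ligands and proteases. That's uncertain in bichir, so check whether positive cells carry globin and lie inside vessels.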